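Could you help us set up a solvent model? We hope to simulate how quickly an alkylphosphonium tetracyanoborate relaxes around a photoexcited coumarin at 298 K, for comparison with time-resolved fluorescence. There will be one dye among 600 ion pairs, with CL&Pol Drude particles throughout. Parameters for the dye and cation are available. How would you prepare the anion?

Reply: Your measurement depends on solvent motion, and that motion depends on charges assigned to atoms screened from view. Fitting the potential around a molecule leaves considerable freedom in its core. Once neighbouring molecules can polarize, an arbitrary choice there may alter how they pack and move.

That is probably why the customary CHELPG fit fails for this anion, with its enclosed boron and carbons. Although acceptable without Drudes, it produces anion aggregation with them, and both ions diffuse around four to seven times too slowly. I would expect an overlong relaxation tail, which you might mistake for specific binding to the dye.

Use atomic dipole moment corrected Hirshfeld (ADCH) charges. Optimize the anion, analyse its wavefunction in Multiwfn, and take the corrected values, averaged over equivalent atoms and summing to −1 without charge scaling. Each core and its Drude must add up to that atom's ADCH charge. Agreement with experiment also requires scaling only the cation–anion Lennard-Jones well depths within the solvent, so read through the generated coefficients. Before inserting the dye, confirm the neat liquid's density and diffusion, and that polarization hasn't increased close anion–anion contacts.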